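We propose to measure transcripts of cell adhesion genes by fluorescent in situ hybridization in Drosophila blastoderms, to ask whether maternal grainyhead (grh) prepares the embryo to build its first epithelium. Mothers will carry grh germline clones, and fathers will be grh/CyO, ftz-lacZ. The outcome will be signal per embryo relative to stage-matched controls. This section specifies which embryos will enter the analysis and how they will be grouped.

Include as mutants only GFP-negative embryos, hand-picked before fixation, from FLP-induced FRT42D grh/FRT42D GFP mothers mated to GFP-free males. The GFP must be maternally expressed, so that its absence identifies eggs from clones. The customary 2R FRT ovoD chromosome cannot supply this material, because it is lethal over grh.

Half the selected embryos should also lack zygotic grh, but absent lacZ stripes will not define that group, since the reporter appears unreliable after maternal grh loss. Unless about half of both GFP-negative embryos and stage-matched GFP-positive siblings show stripes, we will analyze the mutants as one group of undetermined zygotic genotype.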